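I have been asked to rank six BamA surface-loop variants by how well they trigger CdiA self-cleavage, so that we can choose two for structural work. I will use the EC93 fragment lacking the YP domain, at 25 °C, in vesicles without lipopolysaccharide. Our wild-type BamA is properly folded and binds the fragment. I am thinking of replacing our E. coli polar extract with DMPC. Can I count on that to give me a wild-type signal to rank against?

Ordinarily I would use extract because it supports barrel folding, but CdiA cleavage can be undetectable in it, leaving wild type and every variant looking equally dead. So yes, I can count on DMPC (14:0 phosphatidylcholine) here. It works for this fragment, receptor and temperature, although nobody knows why extract fails. After four hours I expect over 70% cleavage with wild type and about 10% without BamA. I will put every variant into DMPC, prepare matched empty liposomes, and rank the variants by cleavage above that background.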